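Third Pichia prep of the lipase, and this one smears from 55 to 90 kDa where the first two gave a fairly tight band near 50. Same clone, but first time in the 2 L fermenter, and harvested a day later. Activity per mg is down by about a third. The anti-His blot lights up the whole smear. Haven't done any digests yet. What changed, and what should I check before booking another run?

Your lipase is most likely hyperglycosylated. An upward, His-positive smear fits longer mannose chains, and fermenter growth conditions or the extra day could both change processing. Heavier O-mannosylation comes next, then aggregation. Proteolysis could lower activity but wouldn't add mass.

Run these alongside an earlier prep:

1. Denature 5 µg and digest with Endo H or PNGase F for an hour at 37 °C. If both preps collapse to the same band, the difference is N-glycans.
2. If a smear remains, try jack bean mannosidase. Further sharpening suggests O-mannose, though resistance doesn't exclude it.
3. If neither helps, use fresh reducing buffer and size exclusion to check for aggregates.
4. Look for smaller bands after deglycosylation, since the smear can hide clipping. Earlier harvest and 1% casamino acids usually help with that.
5. Recalculate activity against the deglycosylated band's intensity, because host protein could be inflating your milligrams.

Blot any saved fermenter time points too. A tight band the day before argues for harvesting earlier, while a smear throughout implicates the conditions. Without those samples, extend a flask culture by a day.

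Next run, match the flask pH and harvest time, hold dissolved oxygen above 20 to 30%, and sample twice daily. Native Endo H treatment may tidy this batch, though activity may not recover. If smearing recurs, consider an OCH1-deficient strain.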